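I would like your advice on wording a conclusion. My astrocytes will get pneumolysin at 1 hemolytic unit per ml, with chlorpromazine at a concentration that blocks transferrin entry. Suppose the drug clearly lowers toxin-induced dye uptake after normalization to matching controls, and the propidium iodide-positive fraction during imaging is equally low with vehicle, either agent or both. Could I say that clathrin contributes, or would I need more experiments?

A hasty verdict of "inconclusive" would throw away a sound result. Chlorpromazine does mislead in glia at higher pneumolysin doses, where it adds injury and fails to inhibit, and that calls for retesting with less toxin. In your scenario, though, cells given both agents are no leakier than the others, and a drug of confirmed activity reduces uptake. The ordinary reading holds, and one dose is sufficient. Show the permeabilization counts beside the uptake curves, and write that the results support a clathrin contribution at 1 hemolytic unit per ml.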